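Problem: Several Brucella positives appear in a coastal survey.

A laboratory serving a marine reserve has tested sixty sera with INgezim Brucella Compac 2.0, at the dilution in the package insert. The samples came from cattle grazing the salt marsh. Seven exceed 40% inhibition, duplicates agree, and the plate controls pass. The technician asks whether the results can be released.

Check the species first. This blocking ELISA gives false positives when livestock dilutions of 1:5 or 1:10 are carried over to dolphin serum, for which 1:20 is the provisional choice. These samples are bovine, so the insert's conditions were established for them and that concern does not apply.

Release the seven results as seropositive at the usual cut-off, and follow the normal confirmation and notification procedure for bovine brucellosis. No new titration is needed. Diluting beyond the instructions could hide cattle with weak antibody responses.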